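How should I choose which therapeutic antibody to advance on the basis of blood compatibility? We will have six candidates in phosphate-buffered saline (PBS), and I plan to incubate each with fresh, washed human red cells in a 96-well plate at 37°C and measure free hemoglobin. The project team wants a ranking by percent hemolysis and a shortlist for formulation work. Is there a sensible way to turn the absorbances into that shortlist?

Settle your zero first, because it decides who passes. It is tempting to clear every antibody that reads like PBS. However, fresh human red cells are reported to lyse noticeably in PBS alone in at least one plate assay, and by implication less with bovine serum albumin (BSA). An antibody that reduced this background while lysing cells itself could reach your shortlist looking clean.

1. Run PBS, BSA in PBS, time-zero and full-lysis wells on each plate. No standard BSA level exists, so begin at the antibodies' molarity in the same buffer.
2. Try 5 × 10^7 cells in 100 µL with 1 µM antibody for 1.5 h at 37°C, and extend the doses to cover your intended use. This is a usable setup, though it hasn't been shown to beat a PBS-only one.
3. Compare the controls. If all the negatives are high, troubleshoot buffer, cells and plates. If PBS and BSA agree near time zero, use either.
4. If PBS is higher than BSA, flag antibodies clearly above both as hemolytic. Before judging the rest, repeat with triplicates of an unrelated inert protein at the test concentration. Albumin might hide damage that other proteins don't, in which case a BSA zero would condemn harmless candidates.
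5. If the inert protein lowers background as much as BSA, use the protein control as zero. If not, report both baselines, and call a candidate at or below PBS hemolytic only if lysis increases with dose or decreases specifically with a binding-disrupted mutant or competing ligand. Add that ligand to baseline wells too, and never use a partly active mutant as zero.

Then calculate percent hemolysis as 100 × (sample − zero)/(full lysis − zero), doing it twice if both baselines remain. Shortlist the candidates that show no lysis against the settled zero or, failing one, those that read no higher than PBS and show no dose-dependent or specifically inhibitable lysis.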